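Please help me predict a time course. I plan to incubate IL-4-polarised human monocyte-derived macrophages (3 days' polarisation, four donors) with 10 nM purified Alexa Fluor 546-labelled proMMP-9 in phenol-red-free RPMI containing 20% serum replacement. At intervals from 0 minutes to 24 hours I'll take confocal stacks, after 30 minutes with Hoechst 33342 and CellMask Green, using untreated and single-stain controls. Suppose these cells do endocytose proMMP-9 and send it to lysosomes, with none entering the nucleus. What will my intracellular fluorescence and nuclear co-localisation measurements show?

You should see intracellular Alexa Fluor 546 fluorescence rise with time as cytoplasmic puncta, while nuclear co-localisation stays at about background throughout.

The timings are rough, but at 0 minutes the cells should resemble your untreated controls. Faint peripheral endosomes should appear within about 15–60 minutes, followed over the next few hours by brighter puncta gathering near the nucleus as the protein reaches late endosomes and lysosomes. By 24 hours the signal should be high, and either still climbing or levelling off. It is unlikely to fall, because fresh protein remains available and the dye stays fluorescent at lysosomal pH and tends to linger after its carrier is digested. Late fluorescence therefore reflects cumulative uptake, including degraded protein. Your four donors will probably differ more in brightness than in the shape of the curve.

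Macrophages also drink their medium and can take up proteins through an attached dye, so some of the signal might arise with any labelled protein. To alter this prediction, those routes would have to take the label somewhere else, but they feed the same endosomes and lysosomes. They could add to the height of the curve without changing its direction or putting label in the nucleus. Their share would matter for a claim about a selective MMP-9 receptor, but your question about accumulation and location doesn't depend on it.

In individual optical sections, the Hoechst-stained nuclei should appear as dark spaces in the 546 channel, with puncta around them and inside the CellMask outline. Pearson's correlation with Hoechst should be near zero or negative, and the fraction of label within the nuclear volume should stay very low. Bright lysosomes touching the nucleus may blur slightly into its edge, so measure in the three-dimensional stacks, where the nuclear interior should remain dark even at 24 hours.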